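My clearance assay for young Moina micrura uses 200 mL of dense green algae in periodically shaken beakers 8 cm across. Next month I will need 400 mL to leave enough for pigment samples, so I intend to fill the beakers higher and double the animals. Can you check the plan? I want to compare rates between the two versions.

Filling higher takes the depth from 4 to 8 cm. Deepening by a few centimetres lowers Moina clearance, while widening generally raises it, and oxygen and blanks give no warning. Instead, multiply both dimensions by 1.26, giving water about 10 cm wide and 5 cm deep.

Preserving proportions is an unproven fix, so run both versions together, each with six grazed beakers and six blanks, matching animal size, density, food, light and mixing. Set your tolerance first. Combine rates if the difference's confidence interval falls inside it, add replicates if unclear, and otherwise use one version throughout.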